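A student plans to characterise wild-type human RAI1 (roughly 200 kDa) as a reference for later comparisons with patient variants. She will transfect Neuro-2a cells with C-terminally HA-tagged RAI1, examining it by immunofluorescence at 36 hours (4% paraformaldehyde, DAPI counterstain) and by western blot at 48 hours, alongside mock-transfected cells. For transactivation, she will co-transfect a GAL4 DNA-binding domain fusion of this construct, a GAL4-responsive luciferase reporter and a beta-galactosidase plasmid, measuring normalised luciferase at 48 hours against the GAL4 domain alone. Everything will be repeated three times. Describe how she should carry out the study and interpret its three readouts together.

All three readouts come from tagged protein, so I would first consider whether HA changes RAI1's behaviour. It sits near the C-terminal PHD-type domain, but it adds only nine residues to roughly 1,900. It would have to disrupt folding or mask a binding surface to matter, which is uncommon for such a small terminal tag, and the variants will carry it too. It is a reasonable choice, provided that any later truncating variants have the tag placed before their new stop codon.

The likelier place to lose material is between cell and membrane. A large, chromatin-associated protein can stay in the pellet after gentle lysis, or in the gel after a short transfer. Whole-cell SDS lysis with protease inhibitors and DNA shearing, a roughly 6% gel and extended wet transfer deal with both.

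Her plan is sound as it stands. At 36 hours she should fix, permeabilise with Triton X-100 and stain for HA, expecting predominantly nuclear signal within the DAPI outline and none in mock cells. At 48 hours she should see an HA band absent from mock, at or somewhat above 200 kDa. For transactivation, she should keep DNA amounts equal, subtract background, divide luciferase by beta-galactosidase and express the ratio relative to GAL4 alone, expecting an increase. Together, these results would show that RAI1 is made at full length, reaches the nucleus and activates transcription when tethered to a promoter. Because GAL4 supplies DNA binding and its own nuclear targeting, localisation should be judged from the immunofluorescence. That profile is a suitable reference for variants run alongside it.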